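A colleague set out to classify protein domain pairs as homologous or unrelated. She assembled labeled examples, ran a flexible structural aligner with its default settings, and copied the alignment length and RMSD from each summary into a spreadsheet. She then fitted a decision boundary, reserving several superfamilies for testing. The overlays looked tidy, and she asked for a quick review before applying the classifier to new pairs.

The RMSD in those summaries was measured after fragments had been moved independently. That freedom also tidies the overlays of unrelated proteins, whose short segments often match, so it blurs the classes despite the default bend penalties. She should preserve the matched residue lists, return to the unbent coordinates, and superpose each pair once as rigid bodies, counting every matched Cα. That RMSD should replace the spreadsheet column before she refits the boundary with length. Her reserved superfamilies can then show how many decoys each version rejects at equal sensitivity.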